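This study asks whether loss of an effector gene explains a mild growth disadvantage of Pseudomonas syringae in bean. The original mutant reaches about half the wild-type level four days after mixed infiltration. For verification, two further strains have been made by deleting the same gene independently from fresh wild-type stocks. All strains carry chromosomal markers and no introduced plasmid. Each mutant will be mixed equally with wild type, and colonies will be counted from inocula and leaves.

The primary endpoint will be day 4. A later endpoint would be needed if verification relied on plasmid complementation, because rescue of a subtle defect can remain undetectable until well into the population plateau, around two weeks in bean. Here no gene is being supplied from a plasmid, so there is no rescue to wait for. The question is whether a known defect recurs, and it can be tested on the day it is known to be present.

Each competition will have at least three replicates in each of three independent experiments. The competitive index will be the mutant-to-wild-type ratio in the leaf divided by that in the inoculum. Log indices will be analyzed with experiment as a blocking factor. Each new mutant will be compared with zero and with the original mutant, and estimates will be reported with 95% confidence intervals.

Similar defects in all three mutants will argue against an accidental mutation elsewhere, although they will not exclude effects on neighboring genes. If both new mutants closely match wild type, the original will be sequenced.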